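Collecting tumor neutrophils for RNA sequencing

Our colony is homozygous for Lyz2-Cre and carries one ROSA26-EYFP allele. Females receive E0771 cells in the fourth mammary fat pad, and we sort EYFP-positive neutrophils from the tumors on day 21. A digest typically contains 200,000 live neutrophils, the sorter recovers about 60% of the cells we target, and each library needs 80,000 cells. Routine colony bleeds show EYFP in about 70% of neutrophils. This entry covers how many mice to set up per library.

Do not budget from the colony bleeds. Lyz2-Cre labeling can be far lower inside a tumor than in healthy blood, even with two Cre copies.

1. Start with a labeled fraction of 0.2 for tumor neutrophils. Use 0.5 if you also collect tumor monocytes, macrophages or CD11b+ dendritic cells. These values are provisional, because they rest on one mammary model and one reporter, and results differ between labs.

2. Replace them with a day 21 pilot for each tissue and genotype. Gate live CD45+ CD11b+ Ly6G+ cells first, then set the EYFP threshold against a Cre-negative tumor-bearing mouse. Gating on EYFP first would hide the unlabeled cells.

3. Take lung and blood from the same animals. Expect better labeling in lung neutrophils than in tumor neutrophils. Nearly complete labeling of alveolar macrophages shows that the driver and reporter work.

4. Calculate yield per mouse as live target cells × labeled fraction × sort recovery. Here, 200,000 × 0.2 × 0.6 gives 24,000 cells. Divide 80,000 by that yield and round up to get four mice per library. The blood value would predict 84,000 cells from one mouse and leave you badly short.

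5. Sort positive and negative neutrophils and test their genomic DNA for recombination. The cause of low labeling is unknown, and this separates absent recombination from weak fluorescence. Test any experimental floxed allele separately, since loci recombine at different rates.

6. If the libraries should represent all tumor neutrophils, sort on surface markers alone. The labeled minority may be unrepresentative.

7. If you add a conditional allele, compare EYFP-positive cells from mutants and controls matched for Cre and reporter copy number. Should neutrophil abundance change, use depletion or adoptive transfer to test for an indirect effect, because better-targeted cells such as macrophages could be responsible.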